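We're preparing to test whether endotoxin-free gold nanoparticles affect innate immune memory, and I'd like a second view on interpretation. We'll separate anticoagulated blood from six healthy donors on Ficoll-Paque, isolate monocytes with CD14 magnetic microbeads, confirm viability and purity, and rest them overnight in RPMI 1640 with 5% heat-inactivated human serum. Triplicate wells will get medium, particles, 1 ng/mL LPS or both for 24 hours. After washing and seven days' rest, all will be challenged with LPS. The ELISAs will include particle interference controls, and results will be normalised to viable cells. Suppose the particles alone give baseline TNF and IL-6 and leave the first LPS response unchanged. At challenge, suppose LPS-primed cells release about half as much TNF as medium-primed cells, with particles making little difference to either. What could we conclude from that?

The obvious reading is that LPS induced tolerance, and that the particles neither created memory of their own nor altered that tolerance.

Because CD14 helps deliver LPS to TLR4, I would ask whether the selection beads had already activated the cells or blunted their responsiveness. To undo your reading, that effect would have to be strong enough to hide a further change. However, every well comes from the same isolation, the cells rest overnight, and challenge comes eight days after priming begins. Your supposed results also show cells that respond to LPS and can still be reprogrammed by it. Bead exposure shared by all groups cannot account for the halving of TNF in the primed ones.

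Average the triplicates and analyse the six donors as paired observations, reporting particle-to-control ratios with confidence intervals to show how large an effect you can exclude. With assay interference and cell number accounted for, the straightforward conclusion holds: at this dose, the particles cause no detectable inflammatory activation, training or tolerance on these readouts, and leave LPS tolerance intact.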